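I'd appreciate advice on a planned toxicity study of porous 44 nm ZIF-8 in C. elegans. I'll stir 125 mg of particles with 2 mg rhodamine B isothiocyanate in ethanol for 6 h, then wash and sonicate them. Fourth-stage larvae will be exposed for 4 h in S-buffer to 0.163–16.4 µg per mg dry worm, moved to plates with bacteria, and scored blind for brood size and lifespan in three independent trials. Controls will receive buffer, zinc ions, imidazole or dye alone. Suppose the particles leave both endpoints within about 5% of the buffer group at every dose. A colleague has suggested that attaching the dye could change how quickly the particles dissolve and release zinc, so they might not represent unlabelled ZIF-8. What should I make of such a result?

The obvious reading is that a 4 h exposure to ZIF-8 at these doses has no appreciable effect on brood size or lifespan. Blind scoring and three independent trials support that, with your confidence intervals setting how small an effect you can exclude.

Your colleague's suggestion would undo this if the dye sealed the particles well enough to withhold a zinc dose that unlabelled material would deliver. The amounts make that implausible. Even if all the dye bound, it would be 1.6% of the mass, or roughly one molecule per 150 zinc atoms, and washing will leave less. At a rough estimate, that could cover only a fifth or so of the outer surface, leaving most of it open to water and ions. Rhodamine also forms no cross-linked barrier. Meanwhile, the phosphate in S-buffer and the acidity of the worm gut both attack ZIF-8, and will do so with or without a sparse label. A modest change in dissolution rate would amount to a modest change in effective dose, and your response would be flat across a hundredfold range. The zinc and dye controls also show separately what those components do.

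The straightforward reading holds. You can report no detectable reproductive or lifespan toxicity up to 16.4 µg per mg dry worm under this exposure, describe the labelling in your methods, and reasonably apply the conclusion to unlabelled ZIF-8 of the same size.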